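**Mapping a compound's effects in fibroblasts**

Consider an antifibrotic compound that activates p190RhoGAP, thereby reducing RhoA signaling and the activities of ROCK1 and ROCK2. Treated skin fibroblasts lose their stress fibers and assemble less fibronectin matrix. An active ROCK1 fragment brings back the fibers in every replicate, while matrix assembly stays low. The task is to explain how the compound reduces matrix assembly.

Related kinases often divide their work. The recovered fibers show that the fragment performs ROCK1's jobs, but ROCK2 remains suppressed, so proposing a ROCK-independent mechanism is premature.

Deplete ROCK1 and ROCK2 individually in untreated cells, confirm selectivity, and score fibers and matrix together. Then deplete p190RhoGAP in treated cells. If matrix assembly requires ROCK2 and recovers without p190RhoGAP, test whether active ROCK2 restores it. Look elsewhere if verified inhibition of both kinases leaves the matrix intact. Until then, conclude only that ROCK1 was insufficient.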